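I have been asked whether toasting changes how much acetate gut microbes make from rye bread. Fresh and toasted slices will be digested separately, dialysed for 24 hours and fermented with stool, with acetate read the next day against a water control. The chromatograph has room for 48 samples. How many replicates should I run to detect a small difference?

Before counting bottles, I notice that I am treating an accumulated amount as the work of one process. If something else feeds it, the estimate runs high, and repetition only makes the wrong figure more precise. In leaves given labelled carbon dioxide, even a reproducible malate plateau can overstate the photosynthetic pool, probably because other pools take up label.

My other pool is acetate already in the bread or released by digestion. Such acids can outlast dialysis, and my control contains no bread. If the two digests retain different amounts, sixteen beautifully consistent bottles of each could show a toasting effect that owes nothing to microbes.

Half my slots therefore go to time zero. I can run eight vessels each of fresh, toasted and control, sampled immediately after inoculation and at the end. I will calculate each vessel's change, subtract the mean control change, and use the scatter of those changes to judge whether eight is enough.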